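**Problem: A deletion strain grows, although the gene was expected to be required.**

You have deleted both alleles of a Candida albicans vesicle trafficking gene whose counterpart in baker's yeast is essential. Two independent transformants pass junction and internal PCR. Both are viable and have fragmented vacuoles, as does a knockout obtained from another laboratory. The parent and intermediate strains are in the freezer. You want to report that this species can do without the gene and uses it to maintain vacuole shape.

**Possible cause**

The species may truly differ. Alternatively, all three strains may have undergone loss of heterozygosity (LOH) over much of a chromosome. Editing can produce LOH repeatedly, and a harmful deletion can eliminate cells without it, so agreement even between laboratories does not settle either claim. Locus PCR cannot see this change. How often it happens is uncertain, so check your own strains.

**Diagnosis**

1. Review how many attempts yielded how many nulls. Low recovery raises suspicion, but continue even if recovery was easy.
2. Obtain whole-genome reads for every null and its immediate parent, including the donated strain. Add one-allele deletions and other edits made with the same protocol.
3. Make the key comparison. At all parental heterozygous positions, divide alternate reads by total reads and plot the result by chromosome. Blocks that have moved from around 0.5 to 0 or 1 have lost heterozygosity. Examine the gene's flanks site by site, as some blocks are shorter than a kilobase.
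4. Work out copy number as 2 × window depth / median nuclear depth, with windows near 500 bases. This exposes losses and gains. A value of two is fully compatible with LOH.
5. Check where blocks end and which haplotype remains. Comparable LOH in controls indicates a procedural effect. LOH limited to nulls, particularly with a common haplotype, favors selection, although a handful of strains may match accidentally.

**Resolution**

When the nulls preserve the parent's heterozygosity and show nothing else suspicious, report dispensability for the conditions tested.

When every null has extensive LOH, state only that the deletion is viable in that altered background, and treat the vacuole phenotype as confounded. Resolve essentiality by switching off or removing a covering copy in a strain verified to be heterozygous, then sequencing any survivors. Study vacuoles in sequenced one-allele deletions, partial-function mutants, or each null beside its own add-back. Restored vacuoles show that the gene acts in that background, without showing that the parent could live without it.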